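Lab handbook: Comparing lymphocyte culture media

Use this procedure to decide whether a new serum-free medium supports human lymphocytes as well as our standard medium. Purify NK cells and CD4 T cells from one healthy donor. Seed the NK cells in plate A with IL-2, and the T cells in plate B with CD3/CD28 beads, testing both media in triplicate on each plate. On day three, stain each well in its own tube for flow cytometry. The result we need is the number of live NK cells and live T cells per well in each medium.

Count the NK cells with the ordinary CD3−CD56+ gate. That gate loses real NK cells when they have been cultured in contact with activated CD4 T cells, because a fraction acquire CD3 and many stain dimly for CD4. Here the NK cells spend all three days alone in plate A, so conventional gating is valid.

1. Resuspend each well thoroughly and transfer its whole contents to a tube. Cells left behind would be read as poor growth in that medium.

2. Remove the activation beads from the plate B samples with a magnet, so that they do not clutter the scatter plot.

3. Wash in PBS and apply the viability dye. Dead cells bind antibodies nonspecifically and must stay out of the count.

4. Wash in staining buffer, then stain for CD3, CD4, CD56 and CD16 for 30 minutes at 4 °C in the dark. The cold limits antibody internalisation, and darkness protects the fluorochromes.

5. Wash, resuspend and add the same known number of counting beads to every tube. The beads correct for how much of each sample the cytometer takes up.

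6. Gate on lymphocytes, singlets and live cells, to remove debris, aggregates and dead cells.

7. For plate A, count CD3−CD56+ events. Excluding CD3 removes any T cells left over from purification. For plate B, count CD3+CD4+ events.

8. Calculate cells per well as gated cell events divided by counting-bead events, multiplied by the number of counting beads added. Absolute numbers show differences in yield that percentages would hide.

9. Average the triplicates, and divide the yield in the new medium by the yield in the standard medium. Report one ratio for the CD3+CD4+ cells in plate B and one for the CD3−CD56+ cells in plate A.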